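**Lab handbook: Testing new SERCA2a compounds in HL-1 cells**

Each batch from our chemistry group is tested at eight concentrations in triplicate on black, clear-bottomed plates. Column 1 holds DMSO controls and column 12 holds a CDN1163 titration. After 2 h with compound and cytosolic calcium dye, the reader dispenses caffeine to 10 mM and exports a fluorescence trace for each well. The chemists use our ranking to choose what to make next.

1. **Set the read length with the top CDN1163 dose, allowing two to three minutes.** This compound lengthens half-decay dose-dependently, from several seconds to roughly a minute. The size may vary with dye and incubation, so check it whenever these change.

2. **Acquire 10 s of baseline, then read at intervals of 2 s or less.** Control signals fall quickly. Keep caffeine present so that decay mainly reports the Na⁺/Ca²⁺ exchanger (NCX). With washout or pacing, SERCA contributes too.

3. **Normalize to column 1.** Calculate ΔF = peak − baseline, then 100 × ΔF / mean DMSO ΔF. Worthwhile compounds may score about 150%. Avoid area and late fluorescence, because slow clearance inflates both.

4. **Extract half-decay for every well.** This is the interval from the peak to baseline + ΔF/2, or a lower bound if that level is never reached. It is our off-target check, because activators can raise the peak while decay stays close to DMSO.

5. **Use column 12 only to confirm that amplitude rises with dose.** Never set it to 100%. CDN1163's slow clearance may contribute to its peak, so that scale could penalize cleaner compounds.

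6. **Graph both measures against concentration and flag marked slowing.** Such doses cannot be read as loading alone. Begin at twice the DMSO half-decay and adjust for triplicate variability, since this cutoff is unvalidated. Write "slowed clearance" in the report, as NCX inhibition requires direct evidence.

7. **Order compounds by maximal amplitude and EC₅₀ over unflagged doses.** Withhold EC₅₀ if there is no plateau, and present bell-shaped curves separately, because a standard fit would mislead in either case.

8. **Send hits for an NADH-coupled ATPase assay on cardiac microsomes.** Request thapsigargin-sensitive activity, which isolates SERCA, because a fuller store could also reflect less RyR2 leak. Potency and rank may differ considerably from the cell results.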